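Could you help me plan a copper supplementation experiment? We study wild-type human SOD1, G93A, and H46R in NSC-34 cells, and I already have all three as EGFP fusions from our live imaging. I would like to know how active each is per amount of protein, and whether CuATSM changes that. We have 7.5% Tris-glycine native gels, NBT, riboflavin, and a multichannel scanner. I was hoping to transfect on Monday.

Move your inserts into a tdTomato vector first, even if that delays Monday's transfection. On your gels, SOD1-EGFP runs too close to the cells' own mouse SOD1 for accurate densitometry. The scan would look clean, but you would be measuring (fusion activity + overlapping host activity) / fusion fluorescence. That should particularly flatter a weak enzyme such as H46R. Save EGFP for imaging and denaturing immunoblots.

1. Transfect the tdTomato fusions, adding inactive G85R-tdTomato and untransfected controls. After six hours, pool and replate each construct's cells so that treatment groups are equally transfected.
2. Treat with vehicle or 0.5 µM CuATSM. Treated wild type serves as your positive control.
3. At about 48 hours, lyse in cold 100 mM Tris, pH 7.5, containing 0.1% Triton X-100 and protease inhibitors. Clear the lysates.
4. Run native samples through a 4.5% stacking and 7.5% resolving gel, both at pH 8.8. Keep it at 4°C, using 60 V for 30 minutes and then 125 V for 2.5 hours.
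5. Scan fluorescence, stain that gel with NBT/riboflavin, and align the images.
6. Look for clearing at the fusion positions in both negative controls. If there is any, change the gel percentage or run length. Do this before quantifying, since the tag recommendation rests on qualitative evidence from one cell line and gel system.
7. Use a dilution series to choose a loading at which both signals are linear.
8. Locate fusion monomers, dimers, and oligomers. Mutants can be mostly monomeric, so counting only dimers may miss most of the protein.
9. Divide background-subtracted fusion clearing by the corresponding fluorescence, leaving out the mouse band and using the same species throughout. Normalize to vehicle-treated wild type on that gel, and report the dimer fraction separately.

Your result is activity per soluble fusion. It depends on copper loading, so do not interpret it as intrinsic catalysis.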